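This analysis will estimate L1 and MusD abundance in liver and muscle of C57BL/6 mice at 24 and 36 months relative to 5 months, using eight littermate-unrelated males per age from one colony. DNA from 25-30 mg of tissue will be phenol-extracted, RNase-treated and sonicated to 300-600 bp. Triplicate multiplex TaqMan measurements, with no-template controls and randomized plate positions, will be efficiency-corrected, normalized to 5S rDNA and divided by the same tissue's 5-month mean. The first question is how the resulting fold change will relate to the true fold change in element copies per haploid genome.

Let's imagine we report a rise at 36 months that turns out to be false, despite clean blanks, good efficiencies and no plate effects. What we actually calculated was the element's fold change divided by the 5S fold change, and none of those controls tests whether 5S held still. It is a tandem array, so it can gain or lose copies by recombination.

How much would it have to move? A false 1.5-fold rise needs the old group to have a third fewer 5S copies, while a false 10% rise needs only about 9% fewer. Inherited differences are possible even in an inbred colony, but eight males from separate litters should mostly turn those into scatter. Somatic loss would have to run in the same direction across much of the tissue. Liver and muscle divide little in adults, so there is limited opportunity for a shortened array to take over. Liver polyploidy multiplies target and reference together, and fixed tissue differences cancel against each tissue's own young mean. A large 5S bias is therefore unlikely, although we can't exclude a few percent.

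We could also ask whether old DNA extracts or amplifies differently. General losses cancel within the multiplex well, and sonication evens out fragment size and breaks up the array. We would need damage or loss that strongly favours one short amplicon over another, and nothing here suggests that.

So we should expect the measured fold change to approximate the true fold change in amplifiable element copies per haploid genome, with no predictable inflation or compression. If the effect is only around 10%, checking 5S against a single-copy locus in the same DNA is worthwhile before we interpret it. The number describes abundance, including any unintegrated cDNA, so it would not by itself establish new insertions.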